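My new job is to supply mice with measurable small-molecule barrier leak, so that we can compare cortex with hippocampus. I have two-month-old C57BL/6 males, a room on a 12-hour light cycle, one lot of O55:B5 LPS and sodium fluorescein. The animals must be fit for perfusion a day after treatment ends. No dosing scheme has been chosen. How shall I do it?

There are two limits to satisfy with one agent: enough damage to measure, and little enough to live through. If I vary only the amount, I'm trusting that the first limit sits below the second. With something that sickens the entire body, it needn't.

Here it may well not. One evening shot at 3 mg/kg can leave fluorescein entry close to baseline, and at 5 mg/kg mice can die. I'd either call the regions alike because neither leaked, or compare them in whichever animals were hardiest.

That makes the number of injections worth varying. A lower dose, repeated, can deliver the consistent and survivable leak that a single one misses, though no one has established why. I'll prepare LPS at 0.5 mg/mL in PBS and give 2 mg/kg intraperitoneally under red light, an hour after lights-off, two days running. The assay follows 24 hours after dose two.

The evidence is thin and labs don't all agree. My first cohort will be small, watched for weight loss and humane endpoints, and must survive and stand clear of same-time vehicle controls before I book more.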